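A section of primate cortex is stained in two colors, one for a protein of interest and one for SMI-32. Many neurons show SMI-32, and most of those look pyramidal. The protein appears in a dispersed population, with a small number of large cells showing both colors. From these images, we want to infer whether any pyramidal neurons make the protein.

SMI-32 signal can arise from two populations: pyramidal neurons and some large multipolar neurons that are probably interneurons. Call their numbers P and M, and let p and m be the fractions expressing the protein.

The double-labeled count is then pP + mM, and its pyramidal share is pP / (pP + mM).

Reading overlap as pyramidal assumes that this share is high because P greatly exceeds M. Yet if p is zero, the share is zero however large P becomes, and mM cells still show both colors. Sparse overlap therefore cannot justify even "putatively pyramidal." Selecting large cells helps little, since both populations contain them.

We need observations that separate the two terms. Trace each cell in confocal stacks, distinguishing a pyramidal soma with a dominant pia-directed dendrite from a radiating multipolar form. Then pair the protein with neurogranin, keeping detection equally sensitive. Pyramidal shape with neurogranin overlap supports p > 0. Multipolar shape without overlap favors probable interneurons, and disagreement remains unresolved. Since M has not been measured, no numerical correction can replace these observations.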